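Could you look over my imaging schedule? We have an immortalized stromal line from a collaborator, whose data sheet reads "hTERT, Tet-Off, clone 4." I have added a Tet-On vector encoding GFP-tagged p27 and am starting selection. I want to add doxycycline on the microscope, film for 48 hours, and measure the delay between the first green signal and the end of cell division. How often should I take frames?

Settle whether there will be a first green signal to film before choosing an interval. "Tet-Off" on that sheet means the cells may still make tTA, which would activate your vector without doxycycline. On treatment, tTA lets go and your rtTA takes its place. I would expect expression from the first frame and little further rise, instead of the usual 10-100-fold induction. Because p27 restrains division, selection may already be favoring cells that express it poorly.

This baseline activity occurs in HGrC1 granulosa cells. For your line I am reasoning from the mechanism, so here is how to find out.

1. Ask your collaborator for every introduced regulator and for the promoter driving hTERT.
2. Transfect the original line with a Tet-responsive reporter carrying no rtTA. Bright signal suppressed by doxycycline indicates active tTA. This is the deciding test. Any confirmatory PCR also belongs on the original line, since tTA and rtTA are closely related.
3. Pilot freshly delivered vector with and without drug, taking RNA and fixed-exposure images at 0, 24 and 48 hours. Calculate ΔCt as transgene Ct minus reference Ct, and induction as 2^(untreated ΔCt − treated ΔCt). Examine starting ΔCt and raw brightness, because traces normalized to the first frame conceal a high baseline. Flat, abundant expression suggests the promoter was already on. Flat, scarce expression suggests failed delivery or activation.
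4. Follow division in the original line with and without doxycycline. If the drug shuts off hTERT, any resulting slowdown could be mistaken for a p27 effect.
5. If tTA is active, rebuild with a cumate switch or use a tTA-free host, since your question requires timed onset. Changing to tetracycline-free serum would leave tTA working.

Book the long movie once untreated expression is a small fraction of the induced level, and choose the interval from that pilot's rise.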